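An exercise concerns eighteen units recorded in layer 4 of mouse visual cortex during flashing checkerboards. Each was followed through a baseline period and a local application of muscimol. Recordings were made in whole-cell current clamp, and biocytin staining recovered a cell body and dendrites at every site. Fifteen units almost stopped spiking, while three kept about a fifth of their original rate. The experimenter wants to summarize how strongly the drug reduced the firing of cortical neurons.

1. Calculate each cell's rate after muscimol divided by its baseline rate. Which cells belong in the summary?

All eighteen belong, provided their recordings remained stable. Show the individual ratios and summarize them by animal. Percentage suppression is 100 × (1 − ratio).

2. When would keeping a fifth of the baseline rate suggest a different identity?

It would in dense extracellular recordings, where sorted units can include thalamocortical axons. These can slow by around 80% under cortical muscimol while adjacent neurons fall almost silent. One would then look for a prolonged second peak spread over many channels, and silence the thalamus for confirmation. Reports from different groups disagree, so check the size of that slowing in confirmed axons before relying on it.

3. Do the three less affected units need those tests?

They do not, because each was patched directly and has a stained cell body in the cortex. Their identity is already established. They are incompletely suppressed local neurons, and removing them would exaggerate the drug's effect.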